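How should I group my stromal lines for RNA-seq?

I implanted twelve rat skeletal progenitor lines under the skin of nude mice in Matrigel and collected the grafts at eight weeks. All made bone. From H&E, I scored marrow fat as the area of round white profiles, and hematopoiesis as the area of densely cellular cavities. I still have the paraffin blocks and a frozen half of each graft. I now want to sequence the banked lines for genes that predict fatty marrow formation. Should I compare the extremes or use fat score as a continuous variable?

**Best answer:** Validate the score before choosing either design. Leftover Matrigel can form round, clear pockets even at eight weeks, and these resemble adipocytes emptied by processing. You could end up finding genes associated with slow gel clearance.

Stain every graft for perilipin, and run Oil Red O on the frozen halves, since paraffin processing removes lipid. Include identically processed fat as a positive control. Rescore, counting only vacuoles with perilipin rims, supported by lipid staining. If the controls work and the vacuoles are negative for both, record non-adipocytic spaces, probably residual matrix. Evidence for this mimic is limited and some ossicles contain real fat, so your ranking may or may not survive.

Check the other score too. Inflammatory cells also pack cavities, so compare with native marrow for mixed blood precursors, megakaryocytes and sinusoids containing red cells.

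Finally, co-stain a rat marker such as RT1a, because confirmed fat could belong to the host. If donor adipocyte area varies among lines, model it continuously. If there is none, these grafts cannot support your comparison.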